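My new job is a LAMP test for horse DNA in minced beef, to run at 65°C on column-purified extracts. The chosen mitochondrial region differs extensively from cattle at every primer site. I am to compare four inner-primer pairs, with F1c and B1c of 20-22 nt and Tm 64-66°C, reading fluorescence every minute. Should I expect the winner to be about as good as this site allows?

Cross-reaction with beef is the obvious fear, but mismatches at every primer site make it unlikely.

What strikes me more is that all four candidates obey one sizing rule, and that the rule rests on a calculation for two strands meeting in solution. Partners joined in a single molecule can't drift apart, so they probably need fewer base pairs than it suggests. Any excess is still sequence that might fold wrongly or catch on another primer.

F1c and B1c are joined partners of this kind, since each closes a loop on its own strand. My comparison could therefore rank four overlong designs. I might accept a sluggish winner as the site's limit, or see background in pure beef and abandon a usable site.

So I shouldn't expect this screen to reveal the best available. At 65°C, stems of about 12-17 nt often make LAMP quicker or cleaner. The evidence is narrow, and for my target it is only a suspicion, which the same four orders can test. I'll shorten both stems from their 5′ ends to about 17, 15-16, 14 and 12 nt, aiming at 57, 52, 47 and 40°C, and leave everything else alone. Each pair gets replicate positives and no-template controls for 90 minutes. Among those whose worst control is cleanest, I'll choose the fastest, then confirm it on about 20 beef-only extracts and horse DNA diluted into beef extract.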